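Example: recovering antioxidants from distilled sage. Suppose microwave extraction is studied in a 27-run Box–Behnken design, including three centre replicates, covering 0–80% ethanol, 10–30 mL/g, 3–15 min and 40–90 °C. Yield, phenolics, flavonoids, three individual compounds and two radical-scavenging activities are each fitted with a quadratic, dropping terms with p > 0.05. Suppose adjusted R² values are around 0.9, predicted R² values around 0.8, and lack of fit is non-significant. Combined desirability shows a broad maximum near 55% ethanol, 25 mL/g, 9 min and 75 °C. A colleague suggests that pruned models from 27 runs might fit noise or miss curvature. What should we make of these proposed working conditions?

A full quadratic in four factors has 15 coefficients, so 27 runs leave 12 residual degrees of freedom even before pruning. Selecting terms by p value can retain some noise, and predicted R² is somewhat optimistic when calculated after selection. Serious overfitting, however, would usually make the prediction of omitted runs collapse. Values around 0.8, against adjusted values around 0.9, indicate that the main trends are real.

Missed curvature is possible because three levels cannot reveal every shape, and three centre replicates give the lack-of-fit test only two degrees of freedom for pure error. What matters is how far the proposed conditions differ from those used to calibrate the model. In coded units they are about +0.38 for ethanol, +0.5 for solvent ratio, 0 for time and +0.4 for temperature. That is roughly 0.74 from the centre, while the outer runs lie at 1.41, so this is comfortable interpolation. Overturning it would require a sharp dip between sampled conditions, which is unlikely for smooth changes in solubility, diffusion and degradation. With a broad maximum, modest errors in its position cost little.

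The responses also share the same extracts and overlapping chemistry, so their errors will not simply average away in the combined desirability. Their agreement amounts to fewer than eight independent confirmations. Nevertheless, a common proportional calibration error would leave the optimum in place, and nothing here suggests a condition-dependent bias large enough to move it off the plateau.

The proposed 55% ethanol, 25 mL/g, 9 min and 75 °C are therefore sound working conditions, best understood as a good compromise within a forgiving region. The colleague's concern does not justify a larger design. Ordinary confirmation extractions at that setting should give results within the models' prediction intervals.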